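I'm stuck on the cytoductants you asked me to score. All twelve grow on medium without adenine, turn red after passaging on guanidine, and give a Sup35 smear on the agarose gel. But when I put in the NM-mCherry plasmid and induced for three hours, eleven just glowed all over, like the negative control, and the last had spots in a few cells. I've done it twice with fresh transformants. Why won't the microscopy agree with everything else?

I'd score all twelve as [PSI+] and suspect the reporter. Curable Ade+ growth plus an SDS-resistant Sup35 smear is stronger evidence than foci.

NM-mCherry usually looks diffuse even in [PSI+] cells, probably because the fusion is cleaved into fragments that still fluoresce but can't join aggregates. Switch to NM-GFP, or NM-TagRFP-T should you need red. Timing is a less likely cause, though rapidly dividing [PSI+] cells can contain aggregates too small to resolve. The prion variant also affects how visible they are.

Rather than repeating all twelve, take two cytoductants, the [PSI+] donor and a cured derivative, and compare your plasmid with an NM-GFP known to work. Assuming it's the CUP1 promoter, add 25 to 50 µM copper sulfate and collect unsaturated z-stacks at one, three and six hours, including the dim cells.

I'd expect clear foci with GFP and few with mCherry. Use the shortest induction that shows them in the donor. If even the donor stays diffuse with GFP, the negatives tell you nothing, so try cultures nearing stationary phase, where foci are often clearer. If only the donor gives GFP spots, suspect the recipient background and rely on your other assays.

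Keep the cured control at every time point, and avoid scoring overnight inductions, since prolonged NM overexpression can create new aggregates in [PIN+] cells. Guanidine also cures [PIN+], so that control wouldn't reveal this.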